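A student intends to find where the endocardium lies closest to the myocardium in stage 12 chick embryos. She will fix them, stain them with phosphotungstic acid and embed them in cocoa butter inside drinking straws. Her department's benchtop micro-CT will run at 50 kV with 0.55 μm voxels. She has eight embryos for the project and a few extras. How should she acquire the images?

**1. What should she add to the mount, and why won't software do instead?**

She should put three layers of aluminised Mylar, about 120 μm in all, around the straw, then set the exposure and scan with reference-scan drift correction. Bare straws can give more blur, more membrane collapse and weaker endocardial signal. The film probably helps by reflecting the source's heat. Software only realigns whole images, so it cannot restore deformed tissue.

**2. Will the spacing she sees be the original spacing?**

She cannot assume so. Wrapped embryos still shrink and have collapsed lumens, possibly from staining or another preparation step. She should take heart shape from confocal images made before CT preparation.

**3. How should she use the extras?**

She should scan two both ways at identical settings, one wrapped first and one bare first. Since collapse can persist, she should mainly judge sharpness and signal. Consistently worse second scans suggest cumulative damage that could conceal a gain. If wrapping wins both times, she should wrap all eight.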